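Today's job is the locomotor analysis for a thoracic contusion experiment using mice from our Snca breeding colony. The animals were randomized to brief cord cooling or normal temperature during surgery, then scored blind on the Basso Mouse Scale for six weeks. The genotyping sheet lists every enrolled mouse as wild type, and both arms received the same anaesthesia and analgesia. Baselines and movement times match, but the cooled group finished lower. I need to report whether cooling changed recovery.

Low scores can mislead when dopamine signalling is altered. Injured Snca knockouts may lag by about two points despite better axon sparing, and for them I would score both genotypes before and 15 minutes after a D1/D5 agonist to look for weak drive. These mice are all wild type, however, so neither arm carries that inherited weakness, and a challenge is unnecessary. I'll compare the ordinary curves with a repeated-measures model containing treatment, time and their interaction. If the difference holds, I'll report poorer locomotor recovery with cooling, along with its confidence interval.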